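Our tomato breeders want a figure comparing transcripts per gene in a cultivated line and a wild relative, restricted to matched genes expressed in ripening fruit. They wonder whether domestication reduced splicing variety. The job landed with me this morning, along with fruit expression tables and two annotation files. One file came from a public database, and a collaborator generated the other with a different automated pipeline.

Two different pipelines made these files, and they may have different rules about how many transcripts to keep. If just one imposes a maximum, a plain comparison of averages could make a software setting look like domestication. Atlantic salmon tops out at ten in Ensembl 112, seemingly for a technical reason, but that tells me nothing definite about tomato.

My first job is a complete frequency table for each file, before selecting fruit genes. I am looking for a cliff at a small or round number, perhaps with genes crowded against it. Long reads, if we have any, could show whether those genes go higher.

If either file has a cliff, I will use the lowest ceiling as a shared boundary and pool counts at or above it into one "or more" bin. I will give that bin's fraction for each plant and calculate means only for gene pairs below it in both. Those means cannot speak for the isoform-rich genes. If both tails taper naturally, no exclusion is needed. Either way, I am comparing annotations, which cannot establish what the fruit really makes.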